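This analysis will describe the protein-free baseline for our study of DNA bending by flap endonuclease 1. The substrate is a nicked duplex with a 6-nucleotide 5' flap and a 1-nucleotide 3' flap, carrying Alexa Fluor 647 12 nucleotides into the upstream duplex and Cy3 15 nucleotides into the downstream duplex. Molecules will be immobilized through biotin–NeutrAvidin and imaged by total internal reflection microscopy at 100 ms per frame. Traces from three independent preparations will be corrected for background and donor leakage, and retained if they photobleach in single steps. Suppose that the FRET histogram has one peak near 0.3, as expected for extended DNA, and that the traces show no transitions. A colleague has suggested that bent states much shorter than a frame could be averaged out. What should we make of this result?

The informative detail is the position of the peak. Bending much faster than 100 ms would produce no visible transitions, but it would still move the averaged FRET value upward in proportion to the time spent bent. If a bent molecule gives roughly 0.6, DNA that was bent half the time would appear near 0.45, whereas DNA bent a tenth of the time would appear near 0.33. Averaging could therefore conceal a small bent fraction, but a large one would not leave the peak at the value expected for extended DNA.

We will read a single peak near 0.3, reproduced across the three preparations, as showing that the free substrate is predominantly extended, with no bent state lasting long enough to resolve. Rare, brief excursions would matter for deciding whether the enzyme induces bending or captures it, but they do not alter the baseline. We will use this peak's position and width as the reference, and measure bending by flap endonuclease 1 as a shift to higher FRET under the same imaging conditions.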